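A virologist would naturally assume that a non-replicating HIV particle, once porous enough to admit nucleotides, needs the stabiliser IP6 added before it can finish making DNA. Yet gently opened particles manage without it. Remnants of membrane may hold the core together, disguising the need.

An immunologist might similarly expect galactose to mimic glucose starvation in activated dendritic cells. Instead, the cells increase respiration, preserve their energy supply and keep the growth regulator mTORC1 active. It appears independent of glucose, although simply lowering glucose turns it down.

The mechanisms differ, but both treatments seem to leave another way of reaching the measured result.

**Exercise**

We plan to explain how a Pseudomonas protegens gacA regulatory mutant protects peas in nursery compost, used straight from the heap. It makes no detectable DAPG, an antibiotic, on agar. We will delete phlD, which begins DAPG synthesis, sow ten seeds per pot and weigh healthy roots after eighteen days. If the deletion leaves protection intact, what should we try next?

**Solution**

Only one entrance to the pathway has been shut, and root weight cannot reveal whether material is arriving through another. Losing PhlD's product, phloroglucinol, matches losing IP6 or glucose. Phloroglucinol from the compost would stand in for it, much as membrane or respiration compensates above. It happens that the enzymes converting it to DAPG retain activity without gacA. Their use of outside precursor in pots is probable rather than proven, but moving to another antibiotic now could mean abandoning the right one.

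The phlD result would leave DAPG's role open. Next, make an in-frame phlA deletion in the gacA strain to stop the conversion, and test all three strains in the same compost. In parallel, measure inhibition and DAPG on agar with and without 50 µg/mL phloroglucinol, alongside solvent and phloroglucinol-only controls. If neither deletion reduces protection, DAPG is probably dispensable here. If only the phlA deletion does, and feeding rescues just the other two strains, they are probably making DAPG from an external supply.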